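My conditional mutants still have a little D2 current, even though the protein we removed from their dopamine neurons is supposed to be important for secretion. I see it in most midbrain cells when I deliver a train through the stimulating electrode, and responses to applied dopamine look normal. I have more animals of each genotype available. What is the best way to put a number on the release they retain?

First find out how much of that current belongs to dopamine neurons. As much as half or so may come from stimulated norepinephrine axons acting on the same receptors, an input easily overlooked in large control responses.

In your remaining mutants and controls, record a baseline, add 1 µM UK14,304 to suppress those axons through α2 autoreceptors, and then demonstrate reversal with 1 µM idazoxan. Allow about eight minutes per drug. Your number is 100 times the mutant mean divided by the control mean, both taken in UK14,304. Describe it as drug-resistant D2 transmission.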